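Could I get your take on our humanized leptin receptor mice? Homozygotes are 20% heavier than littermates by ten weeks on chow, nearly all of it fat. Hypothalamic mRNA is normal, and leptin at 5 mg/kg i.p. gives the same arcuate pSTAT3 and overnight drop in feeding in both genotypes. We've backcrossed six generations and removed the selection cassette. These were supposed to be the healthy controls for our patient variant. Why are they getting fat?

My best bet is that the humanized receptor signals too weakly at natural leptin levels. Your 5 mg/kg dose is saturating, so it shows a normal maximal response but could miss a substantial loss of sensitivity.

I'd consider these causes, in order:

1. Too little functional receptor reaches the surface. Total mRNA can hide poor splicing or trafficking, so measure the long LepRb isoform specifically, along with leptin binding. A deficit calls for redesigning the allele, perhaps humanizing only the ectodomain if your variant lies there.
2. Mouse leptin activates this receptor less well. Compare mouse and human leptin, and check which you used originally. A deficit only with mouse leptin would favor putting the variant into the mouse gene, if the residue is conserved.
3. Linked donor DNA survived backcrossing. If sensitivity is normal, type flanking markers and breed from recombinants.

Start with vehicle and about 0.03, 0.1, 0.3 and 1 mg/kg mouse leptin i.p., scoring arcuate pSTAT3 at 45 minutes in four to six mice per dose and genotype. Use four- to five-week-olds with matched fat mass, because obesity itself blunts the response. A rightward shift supports the first two causes.

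The line can still be the matched control for a variant on the same allele, but include wild-type littermates and treat it as a possible hypomorph.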